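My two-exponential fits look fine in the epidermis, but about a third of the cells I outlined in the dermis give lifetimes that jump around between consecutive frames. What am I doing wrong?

Most likely you have too few photons. Dermal cells are dimmer, and a free two-exponential fit needs several thousand counts to settle. Check whether the jumpy cells are the dimmest. If so, pool each cell's pixels into one decay, aiming for 10,000 photons, and report the mean lifetime. Failing that, fix both lifetimes from pooled dermal cells and fit only the amplitudes.

If bright cells jump too, play the frames with your outlines overlaid. Motion can bring elastin or collagen inside them, so register the frames, shrink the outlines and drop frames that change focus.

A sharp spike at the start of the decay suggests collagen SHG leaking through, which needs a filter that better blocks half your excitation wavelength.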